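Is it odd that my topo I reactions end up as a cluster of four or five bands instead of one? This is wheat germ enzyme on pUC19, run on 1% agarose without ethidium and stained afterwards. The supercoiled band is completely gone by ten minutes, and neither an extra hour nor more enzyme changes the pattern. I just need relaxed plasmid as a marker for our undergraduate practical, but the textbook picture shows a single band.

Not at all, that's what fully relaxed plasmid looks like. The DNA is twisting and writhing thermally when the enzyme reseals it, so you get a small family of topoisomers, each differing from its neighbour by one in linking number. More time or enzyme can't narrow that equilibrium. Textbook pictures often show nicked circles, a gel that didn't resolve the topoisomers, or simply a cartoon.

I'd use what you have. Scale up the same reaction for 30 minutes, clean it up on a spin column or by phenol extraction and ethanol precipitation, and freeze aliquots in TE. About 200 to 300 ng per lane should show the cluster well beside untreated pUC19.

Do keep the class gels free of ethidium or other intercalating stains, and stain afterwards as you do now. Intercalation positively supercoils relaxed closed circles, so your marker could end up running near the supercoiled band. The spacing may also shift a little with running buffer and temperature, so try one aliquot under the class conditions.

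If you'd prefer a single band, nick pUC19 with an enzyme such as Nt.BspQI and label it as open circular. The cluster makes a good teaching point, though, because students can see linking number changing in whole steps.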